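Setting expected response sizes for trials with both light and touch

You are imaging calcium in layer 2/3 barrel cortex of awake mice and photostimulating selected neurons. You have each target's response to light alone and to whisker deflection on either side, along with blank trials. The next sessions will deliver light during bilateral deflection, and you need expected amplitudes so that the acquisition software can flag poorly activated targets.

Set expectations by cell class. Touch recruits inhibition, but neurons well driven by that touch still reach about the sum of their separate responses. Lowering every expectation underestimates them, while plain addition wrongly flags the other cells.

1. Using separate trials, calculate the area under the ROC curve (AUC) between sides to find preference. Score responsiveness as 2 × AUC − 1, this time comparing deflections with blanks.
2. For each class, average the light response, P, and the bilateral whisker response, S.
3. Expect P + S from well-driven, contralateral-preferring targets, with no deduction.
4. Expect P + S − D from untuned and ipsilateral-preferring targets, starting with D = 0.1 ΔF/F.

A touch-silent group with P = 0.35 can therefore drop to 0.25 without any equipment fault.

The starting value rests on limited evidence and may change with indicator, power or timing. Interleave light, whisker, combined and blank trials, then calculate D = P + S − C, where C is the combined response. Check that D approaches zero as responsiveness rises.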